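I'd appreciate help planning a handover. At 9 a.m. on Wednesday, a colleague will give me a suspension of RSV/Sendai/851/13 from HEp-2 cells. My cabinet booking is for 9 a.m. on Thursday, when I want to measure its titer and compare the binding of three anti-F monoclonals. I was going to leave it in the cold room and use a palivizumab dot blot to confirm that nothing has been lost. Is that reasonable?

Store the tube at 20 °C until Thursday. Twenty-four hours in the cold room strips this isolate of essentially all infectivity and over half of its prefusion F signal. Your palivizumab blot would look normal because total F is unchanged, while any prefusion-specific monoclonal would look misleadingly weak.

At 20 °C you will largely keep the infectivity, with a smaller decline in prefusion signal. To record the antigen's condition, spot triplicate 2 µL samples of held and untreated virus on paired membranes. Probe one with AM22 at 1:500 and one with palivizumab at 1:1000, followed by HRP anti-human IgG at 1:5000. Report AM22/(AM22 + palivizumab) as a fraction of the untreated value. Keep your titration too, as substantial AM22 binding can persist on noninfectious virus.

A shorter wait is better still, so take a Wednesday slot if one opens. Otherwise, have your colleague deliver the tube straight to a 20 °C incubator, and run the titration and all three monoclonals together at the start of your booking.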